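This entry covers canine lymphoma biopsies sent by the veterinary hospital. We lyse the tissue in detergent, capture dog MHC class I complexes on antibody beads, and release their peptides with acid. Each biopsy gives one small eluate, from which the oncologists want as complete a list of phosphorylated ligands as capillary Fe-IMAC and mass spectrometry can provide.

The critical choice is cleanup by hydrophilic interaction chromatography (HILIC). Ordinary C18 can discard polar ligands and concentrate ion-suppressing detergents and polymers.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂, because undigested DNA blocks capillaries. Avoid EDTA, which sequesters magnesium.
2. Add phosphopeptide standards to the eluate to track recovery, then dry it.
3. Pack a tip with 10 µL polyhydroxyethyl aspartamide. Condition with 100 µL each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Equilibrate twice with binding solvent.
4. Dissolve peptides in 10 µL of 200 mM ammonium formate, adding 90 µL acetonitrile to promote retention. Load, then wash contaminants through with 100 µL binding solvent.
5. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release proteins.
6. Dry, then dry twice from methanol. In a hood, esterify twice with 80 µL anhydrous 3 M methanolic HCl, drying after each round. Fifteen minutes per round keeps carboxylates off iron while limiting side products.

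Evidence favoring HILIC is limited, so check a divided biopsy against C18.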